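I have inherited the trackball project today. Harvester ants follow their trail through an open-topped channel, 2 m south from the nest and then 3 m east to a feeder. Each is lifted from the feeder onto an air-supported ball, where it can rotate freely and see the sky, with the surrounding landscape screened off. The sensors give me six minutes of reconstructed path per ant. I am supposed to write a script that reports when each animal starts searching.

I should keep the whole trace and test the headings after each turn before labelling anything as search. These ants walked round a corner, so their first turn on the ball could be the change from west to north on the way home. That switch can occur without trail odour or known scenery, and a script that stopped there would lose an entire leg.

First I need each channel leg's inbound bearing, length and width, with a bearing tolerance of ±arctan(half-width/length). Placing the feeder at the trace's origin gives me a virtual corner and nest. I won't demand 3 m of westward walking, since a switch could come at roughly 40–80% of that.

Next I'll split traces wherever a turn exceeds 60° and holds for at least 20 cm, taking each heading from its segment's start. Each successive segment gets a Rayleigh test across ants, Z = nr², with n ants and mean resultant length r. Uniform headings would fit search, though too few ants could also hide a direction.

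For directed segments, I'll check the mean's 95% confidence interval against both legs, the corner, the nest and the origin. North supports retracing, a return towards the origin suggests backtracking, and anything unmatched stays unexplained.

They might also be aiming straight home. I'll compute atan2(eastward offset, northward offset) from each turning point to the virtual nest and compare that with the observed heading in a paired circular test. Early turns help, because at the corner itself the two predictions coincide.

Identifying the trigger needs two new groups before mounting. Feeder ants placed at the corner for 20 seconds get its cues without the walk. Others walk the first half of the outer leg twice, getting the distance without the corner. If only these switch to north, path-integration state is implicated.

The evidence covers just one species, and longer routes may not be retraced leg by leg. I'll check the ball against some ground releases and treat separate vector memories as an inference.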